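Normalising to reagent ions is meant to correct a mass spectrometer's readings for interference. When lead ions are used to detect chlorine, though, phosphorus reduces them more than it reduces the chlorine signal, probably because the converted ions remain reactive. The corrected value comes out too high. Any correction fails if its reference changes for reasons that it doesn't allow for.

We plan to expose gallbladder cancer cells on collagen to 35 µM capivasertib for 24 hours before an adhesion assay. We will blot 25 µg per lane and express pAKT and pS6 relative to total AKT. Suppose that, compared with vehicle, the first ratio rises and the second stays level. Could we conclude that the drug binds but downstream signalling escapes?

Both readings rest on one treatment-exposed quantity, whose decline would lift them together.

- The phosphoprotein bands match the chlorine signal.
- Total AKT matches the lead ions.
- Capivasertib matches phosphorus, except that it is added deliberately, so its effects must be accommodated.

Escape therefore doesn't follow. This treatment can lower total AKT, and an equal fall in pS6 would vanish in the ratio, disguising successful inhibition.

Requantify each band against actin. Count a batch as inhibited when actin is even and pS6 is below vehicle, with pPRAS40 or pGSK3β agreeing. Total AKT may fall but need not. Before measuring adhesion, use about three pilots to set the cutoffs and the direction of pAKT, whose usual rise isn't guaranteed.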